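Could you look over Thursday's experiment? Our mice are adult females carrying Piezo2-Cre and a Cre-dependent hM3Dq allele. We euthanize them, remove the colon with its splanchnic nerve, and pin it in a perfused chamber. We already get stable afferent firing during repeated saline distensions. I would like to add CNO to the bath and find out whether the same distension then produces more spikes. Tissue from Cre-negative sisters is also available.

Bath application is fine. This genotype is dangerous when living females receive CNO: doses that males tolerate cause labored breathing or death, even intrathecally, so those experiments need receptor expression confined to colonic afferents. Your drug reaches only isolated tissue after euthanasia, so there is no breathing to disturb.

Keep your cross. Record baseline distensions, apply vehicle and then CNO at your usual bath concentration, and repeat the distensions after each. Run the Cre-negative tissue identically, and compare changes in firing between genotypes, counting each mouse as one replicate.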